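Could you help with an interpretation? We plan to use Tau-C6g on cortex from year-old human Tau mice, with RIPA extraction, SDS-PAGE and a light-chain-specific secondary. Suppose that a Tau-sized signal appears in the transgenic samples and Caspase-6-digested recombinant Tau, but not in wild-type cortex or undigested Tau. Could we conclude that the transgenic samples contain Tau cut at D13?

Mouse immunoglobulin heavy chains run near Tau, but your secondary won't see them.

Your claim also relies on an antibody to identify a molecule, which misleads when something else binds it and can't be told from the target. That happens with Tau-C6g in paraffin sections, where it labels something unknown even in mouse brain lacking its epitope, so staining can't establish cleavage.

You, however, are separating denatured proteins first, and your supposed band has the right size, depends on human Tau, and isn't explained by binding to the intact protein. A missing band would be inconclusive, since the antibody can overlook cleaved brain Tau, but that doesn't weaken a positive. Run the blot as planned, and report that pattern as D13 cleavage.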